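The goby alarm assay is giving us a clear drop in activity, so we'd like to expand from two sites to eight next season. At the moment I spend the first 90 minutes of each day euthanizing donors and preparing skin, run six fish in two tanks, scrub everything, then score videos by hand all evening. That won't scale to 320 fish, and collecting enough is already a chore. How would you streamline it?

Start by checking whether you can make the extract in bulk. Frozen cue works in many fishes but can lose activity in some gobies, so compare fresh, frozen and water in yours first, at a dose low enough to reveal weakening. If it holds up, pool skin from several donors, homogenize it cold, filter, standardize by skin area per volume, and promptly freeze single-use aliquots alongside water blanks, at minus 80°C if available or minus 20°C otherwise. Recheck late in the season. One pool for all sites saves donors and keeps the stimulus constant, unless local cue is part of the question. If freezing fails, share one fresh batch across each day's tanks, keeping it on ice.

Next, run six to eight visually screened tanks at once, with cameras and separate injection lines. Two rounds a day gets through 320 fish in 20 to 27 test days. A spare set of tanks lets you clean in one batch, and if acclimation is the bottleneck, load the first round the night before. Mix sites and treatments across days and tanks.

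Automate activity scoring with something like ToxTrac or EthoVision, validated against about 20 videos you've already scored. Gobies vanish against gravel, so try plain, contrasting sand. If tracking fails, blind scoring of movement every ten seconds is still quicker.

Finally, run a power analysis for the site differences you care about before collecting 320. Recording each fish at baseline, after water and then after cue could replace most separate controls, with a few given water twice to check for time effects.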